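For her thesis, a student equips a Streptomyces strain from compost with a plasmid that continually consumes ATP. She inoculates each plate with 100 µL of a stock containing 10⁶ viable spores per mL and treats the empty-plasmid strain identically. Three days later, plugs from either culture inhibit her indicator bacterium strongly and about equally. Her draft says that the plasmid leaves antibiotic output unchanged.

**What weakens her conclusion?**
Each plate received 10⁵ spores. Such crowding can start antibiotic synthesis even without the ATP drain, probably through nutrient depletion, and so mask the plasmid's effect.

**Which change matters most?**
She should dilute both stocks a hundredfold and compare them at 10³ spores per plate. That figure is provisional, and not every lab sees the effect, so she should also plate 10⁴ and 10⁵ and watch for rising control activity.

**Do her original zones prove equal output?**
They do not. LC-MS of mycelium and agar extracts may still reveal substantial differences.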